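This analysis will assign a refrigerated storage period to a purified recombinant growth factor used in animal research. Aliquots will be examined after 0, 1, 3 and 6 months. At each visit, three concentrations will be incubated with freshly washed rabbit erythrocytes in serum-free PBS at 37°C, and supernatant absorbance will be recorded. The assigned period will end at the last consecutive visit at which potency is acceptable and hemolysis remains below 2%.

**Reference.** At every visit, 0% hemolysis will be defined by bovine serum albumin (BSA) in the product's buffer. It will be matched to each concentration by molarity and, because the growth factor is much smaller, separately by mass. Protein-free PBS can allow lysis that added protein prevents. Subtracting it could make a failing aliquot pass and overstate the storage period.

**Calculation.** Each run will contain product, BSA, buffer-only and fully lysed wells, plus time-zero samples. Percent hemolysis will be derived from absorbance as 100 × (A_product − A_BSA) / (A_full − A_BSA). Buffer readings will be tabulated separately, since their distance from BSA cannot be predicted.

**Validity.** Runs lacking BSA will be repeated, even if product equals buffer. Runs in which BSA rises markedly from time zero will be repeated with fresher cells.

**Decision.** Only BSA-referenced values will be compared with the 2% limit. A marginal failure will be checked for dose dependence and against another inert protein before it shortens the storage period, because weaker protection can resemble lysis.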